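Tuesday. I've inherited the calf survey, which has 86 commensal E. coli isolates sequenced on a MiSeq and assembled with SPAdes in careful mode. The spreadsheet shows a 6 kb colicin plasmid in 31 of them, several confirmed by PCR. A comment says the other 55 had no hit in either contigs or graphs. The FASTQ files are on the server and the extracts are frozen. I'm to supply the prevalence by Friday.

I could write 31 out of 86 now, but that is only a floor. The two searches amount to one, since the contigs and final graph come out of the same cleanup. SPAdes can remove a well-sequenced plasmid completely, and getting it right in 31 isolates doesn't vouch for the rest. So my real job is in the 55 sets of reads.

I'll trim each set and map it against its own assembly with the plasmid added, so shared sequence is marked ambiguous. I need the fraction of plasmid bases covered, and median plasmid depth over median chromosomal depth. The confirmed carriers and a known negative will give me cutoffs. Almost complete coverage at carrier-like depth adds a carrier, whereas a covered mobile element doesn't.

Then I'll try plasmidSPAdes, which suits small plasmids, though a failure there proves nothing. Faint signals could be contamination or a few carrying cells, so those extracts get PCR. Deep libraries with nothing plasmid-specific go into Friday's table as "not detected in the reads".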